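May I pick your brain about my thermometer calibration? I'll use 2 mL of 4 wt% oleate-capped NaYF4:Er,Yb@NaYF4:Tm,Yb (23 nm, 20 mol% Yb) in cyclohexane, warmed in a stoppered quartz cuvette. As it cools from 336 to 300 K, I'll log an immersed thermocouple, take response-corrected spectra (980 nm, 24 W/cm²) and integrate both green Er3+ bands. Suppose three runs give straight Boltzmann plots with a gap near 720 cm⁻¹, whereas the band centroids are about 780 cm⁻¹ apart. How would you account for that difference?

I need to explain a slope about 8% low, so I'll try laser heating first. If the illuminated volume is a constant δ hotter than the thermocouple, the fitted gap shrinks by about 2δ/T. Near 318 K, that requires roughly 13 K.

The dispersion holds roughly 2 × 10¹⁹ Yb ions per cm³, which at a cross-section near 10⁻²⁰ cm² gives an absorption coefficient of 0.2 per cm. Assuming a 1 mm beam, about 0.2 W enters and 35 mW is absorbed. Conduction alone could allow around 10 K, but cyclohexane convects readily, and flow of a few millimetres per second should reduce the local excess to roughly 1–2 K. The thermocouple already registers bulk warming. That leaves only about 5–10 cm⁻¹ of error. Thermocouple lag is also small, since it responds in seconds and cooling takes many minutes.

Could the levels fail to equilibrate? They exchange population within roughly a microsecond or less, against lifetimes of around a hundred microseconds or more, so equilibrium should hold at these temperatures.

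Then I ask whether the two gaps should match exactly. The Boltzmann slope reflects thermally weighted energies within the ²H₁₁/₂ and ⁴S₃/₂ manifolds. Emission centroids also depend on individual line strengths and on which ground Stark levels receive the emission, and those span a few hundred cm⁻¹. Differences of tens of cm⁻¹ follow naturally. Any ²H₉/₂ emission near 555 nm adds to this: a 5% share of the lower-energy band would shift its centroid by roughly 20 cm⁻¹.

I would therefore treat 720 cm⁻¹ as an effective calibration gap, with the 60 cm⁻¹ difference most likely arising from Stark structure and band integration, and little from heating. I would use the fitted value with the same power and integration windows. Refitting without the 555 nm shoulder would show how much comes from overlap.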